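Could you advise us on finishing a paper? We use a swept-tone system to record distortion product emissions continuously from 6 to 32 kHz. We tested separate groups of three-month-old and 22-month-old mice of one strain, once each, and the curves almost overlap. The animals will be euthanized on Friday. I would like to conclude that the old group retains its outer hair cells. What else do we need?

Save both groups' cochleae on Friday. Sweeping gives finer frequency detail, but emissions can still look youthful with over half the local outer hair cells missing. Your low and middle frequencies deserve most caution, since apical cells can die first.

Label whole mounts with phalloidin and a hair cell marker. Count outer hair cells per 100 micrometers at matched positions from apex to base, and express each old density as a percentage of the young mean there. Base your conclusion on those counts. Without them, state that amplitudes were similar at the levels tested and substantial cell loss remains possible.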